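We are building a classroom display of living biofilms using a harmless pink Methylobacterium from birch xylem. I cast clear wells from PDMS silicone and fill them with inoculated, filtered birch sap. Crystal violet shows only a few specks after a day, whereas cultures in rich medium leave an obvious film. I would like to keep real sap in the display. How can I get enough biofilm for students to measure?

Try changing the floor of the wells first. Untreated silicone repels water and offers none of the cellulose found in birch vessels, so feeding the culture may just give you more floating cells.

You can make a cellulose-based coating in about a week. Dissolve sodium carboxymethyl cellulose at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate with one molar equivalent of DMTMM for 15 minutes, add 0.7 equivalents of dopamine hydrochloride, and stir for a day in darkness at room temperature. Dialyze for two days against 1% NaCl and three against water, then freeze-dry.

Redissolve at 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Soak the wells overnight at 37°C and give them three rinses. Water should now spread, with its contact angle roughly halved.

I cannot promise that Methylobacterium will respond. Grow it in sap in plain and coated wells, check turbidity, and compare the percentage of area stained across ten fields each. Include uninoculated wells so that nobody mistakes dyed coating for bacteria.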